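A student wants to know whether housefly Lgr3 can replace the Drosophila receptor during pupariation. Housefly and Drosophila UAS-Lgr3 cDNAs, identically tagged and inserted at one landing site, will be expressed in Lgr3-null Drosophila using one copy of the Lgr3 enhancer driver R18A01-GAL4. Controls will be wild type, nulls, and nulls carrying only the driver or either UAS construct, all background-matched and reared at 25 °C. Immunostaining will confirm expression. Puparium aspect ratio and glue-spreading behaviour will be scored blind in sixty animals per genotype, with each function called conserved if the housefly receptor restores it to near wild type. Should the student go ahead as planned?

A shared landing site, identical tags and matched backgrounds remove most trivial reasons for the two receptors to behave differently. The UAS-only nulls will expose leaky rescue, immunostaining will reveal failed expression, and sixty animals scored blind should resolve large effects.

The decision rule, though, assumes that this driver can support nearly normal performance in both assays. R18A01 is an enhancer fragment, which need not reproduce all the cells, timing or levels of native Lgr3 expression. Puparium shaping and glue spreading are distinct motor outputs, so expression sufficient for one may be insufficient for the other. The Drosophila cDNA would reveal such a shortfall, but only after the whole experiment had been scored.

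There is also a risk that the listed controls cannot identify. The driver insertion, or GAL4 itself in the relevant neurons, could disturb pupariation. Every animal carrying the driver is also an Lgr3 null. If nulls already fail to spread glue, an additional defect caused by the driver will be invisible in the driver-only control, yet could prevent rescue by either receptor. Using one copy at 25 °C reduces this risk without excluding it, and background matching does not remove an effect of the transgene itself. A fully functional housefly receptor could then miss the wild-type standard and appear to have lost one function.

Both possibilities can be examined cheaply with stocks that the experiment already requires. Before the full comparison, the student should run one small pilot, scoring both traits in animals with one driver copy and normal Lgr3, and in nulls rescued with the Drosophila cDNA, alongside wild type and nulls. If the driver is harmless and the native receptor restores both traits, the experiment should go ahead as planned. If the driver disrupts a trait or the native receptor fails to restore it, that trait should be tested with another Lgr3 driver that passes the same pilot, and failure under R18A01 should not be counted as evidence against conservation.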